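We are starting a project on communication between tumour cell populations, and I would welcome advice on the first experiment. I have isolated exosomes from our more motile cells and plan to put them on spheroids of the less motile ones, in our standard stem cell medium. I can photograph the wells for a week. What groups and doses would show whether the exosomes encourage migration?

Include recipients whose own secretion has been reduced, and see whether your isolate makes up the loss. Between their own exosomes and the medium's growth factors, unmanipulated cells may already be fully stimulated, so addition alone risks a false negative.

Begin with a GW4869 titration covering 10–20 µM. Proceed only with a dose that leaves cells viable all week and measurably cuts vesicle release per cell. Partial suppression is normal.

Next, cross inhibitor or matched DMSO with donor exosomes or plain liposomes, making four groups. Collect the exosomes from untreated cells, and supply 10 µg/mL by protein on day zero and every second day. Maintain the inhibitor throughout, and express each day's area relative to day zero.

Your main result is the gain from exosomes over liposomes under inhibition. Subtract the corresponding gain in DMSO, and test that difference across independent repeats to see whether a hidden response emerged. Rescue shows activity when the recipients' supply is depleted, without establishing donor specificity. Experience with this design is limited, and the drug affects ceramide metabolism, so verify any unrescued slowing by knocking down RAB27A.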